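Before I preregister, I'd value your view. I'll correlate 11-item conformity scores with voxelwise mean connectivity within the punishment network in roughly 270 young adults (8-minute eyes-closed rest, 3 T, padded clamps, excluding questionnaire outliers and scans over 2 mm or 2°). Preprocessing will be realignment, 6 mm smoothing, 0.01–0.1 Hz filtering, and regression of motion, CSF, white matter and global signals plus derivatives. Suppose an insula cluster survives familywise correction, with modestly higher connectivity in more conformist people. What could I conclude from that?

Head motion deserves attention because conformist participants might obey instructions to lie still more closely. Realignment leaves intensity artefacts, a 2 mm cutoff admits small jerks, and smoothing and filtering spread them. Nuisance regression removes much of this, although global signal regression also shifts the correlations. To create an association of roughly 0.2 alone, motion would need to correlate at about 0.45 with both conformity and cleaned connectivity. Rough, more plausible values of 0.15 and 0.3 yield under 0.05, enough to tip a marginal cluster but unlikely to explain the whole effect.

The clamps can cause discomfort, which engages the insula, and closed eyes encourage drowsiness. Either would have to track conformity similarly strongly, so both are likelier to add noise.

The cluster would support a modest association between self-reported conformity and the insula's average resting connectivity with the predefined network, after global signal regression. It would not establish causation or greater punishment sensitivity, since the insula serves many functions, and the selected cluster will probably overstate the effect size. The plan is reasonable to preregister, with the mask and outlier rule fixed and mean framewise displacement included as a covariate.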